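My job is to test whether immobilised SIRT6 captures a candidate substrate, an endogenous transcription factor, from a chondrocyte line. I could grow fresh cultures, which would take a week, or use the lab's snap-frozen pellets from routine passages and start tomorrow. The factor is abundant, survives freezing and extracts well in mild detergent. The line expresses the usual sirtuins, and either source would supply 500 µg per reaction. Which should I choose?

Either way, I'd be asking an enzyme to recognise something that has been sharing a nucleus with working copies of that enzyme. If they have already dealt with it, I'm offering the bait its own product, and products tend to be released. Abundance tells me nothing about that.

So my factor may be mostly deacylated in those pellets. I'd see a handsome input and empty beads, and cross off what might be a real substrate. This is probably why SIRT7 captures so little Osterix from untreated osteoblasts. That's just one pair, so for SIRT6 it remains a suspicion. Still, the pellets give me no way to test it, since thawing them into inhibitor would only preserve whatever is left.

I'll grow fresh cells, so that I can stop deacylation before harvest. Half will get 10 mM nicotinamide for 24 hours and half will get vehicle. That exposure is borrowed from osteoblasts, so I'll adjust it against viability and the factor's abundance and acylation. To see acylation, I'll immunoprecipitate from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A, and probe for several acyl groups.

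Both lysates will go on bait and tag-only resin without added NAD⁺. If I'm right, the pretreated cells should give more bound factor per unit of input.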